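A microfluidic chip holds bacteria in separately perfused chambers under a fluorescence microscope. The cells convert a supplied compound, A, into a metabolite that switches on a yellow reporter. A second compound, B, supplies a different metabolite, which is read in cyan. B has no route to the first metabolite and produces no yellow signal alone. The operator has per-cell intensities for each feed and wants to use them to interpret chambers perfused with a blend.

Start with what makes a cell yellow. It must import A, convert it, and express the reporter. B could alter any of these processes without contributing an atom to the ligand.

1. With neither feed, mean intensity is the background, so F_none = b.
2. Feeding A adds a response a, giving F_A = b + a.
3. Feeding B adds any signal of its own, c, giving F_B = b + c. Here c is about zero.
4. In a blend, let B multiply the response to A by an unknown factor E. Then F_AB = b + c + Ea.
5. Subtraction gives F_AB − F_B = Ea and F_A − F_none = a. Therefore E = (F_AB − F_B)/(F_A − F_none).

E appears only in the equation for the blend. Showing that c is zero says nothing about it, and reusing the single-feed calibration silently assumes that E equals 1.

To estimate it, perfuse all four feeds in parallel, at unsaturated doses that preserve growth. Image both colors at matched times and exposures. Calculate E for each independently grown culture, since neighboring cells are not biological replicates. Values consistently above 1 mean amplification, and values below 1 mean suppression. Dilute B stepwise, because a small dose may still act.

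If E differs from 1, repeat without the cyan reporter to see whether it is required. Next delete the enzyme suspected of linking the pathways, rerun all four feeds, and recalibrate both sensors. In Corynebacterium glutamicum ΔcatB, for example, quinate amplifies the benzoate-driven muconate signal, and removing QsuB, which diverts quinate carbon to protocatechuate, abolishes the boost.

The algebra is general, but the biological evidence covers only that pair and host in rich medium. Determine E on your own chip, and quantify the metabolite by LC-MS before equating brightness with production.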